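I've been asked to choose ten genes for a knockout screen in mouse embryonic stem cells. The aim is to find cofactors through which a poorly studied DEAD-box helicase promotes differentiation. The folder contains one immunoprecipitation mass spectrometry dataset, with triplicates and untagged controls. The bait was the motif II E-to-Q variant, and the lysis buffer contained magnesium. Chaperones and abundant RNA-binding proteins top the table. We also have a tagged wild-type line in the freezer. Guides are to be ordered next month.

My screen can only find cofactors that survived this pull-down, and nothing here shows that the variant traps proteins. It works in Vasa, but elsewhere it can clamp RNA while binding a partner less well. I need a sounder list before buying guides.

I'll thaw the wild-type line and try halting turnover at lysis, using 1 mM EDTA with no added magnesium or ATP. I'll bind for an hour at 4°C and keep EDTA in all three washes. Parallel samples will get 5 mM magnesium acetate instead, either alone or with AMP-PNP, each with an untagged control. Chelation has little testing behind it and could break metal-dependent assemblies, so I'll inspect bait-specific bands on a silver-stained gel first.

Nucleotide might recruit one cofactor and evict another, so samples with and without it will go for mass spectrometry. I'll draw candidates from both, then check them by endogenous reciprocal immunoprecipitation and binding to purified helicase before picking ten. The variant earns a place as bait only if it recovers partners better than wild type.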